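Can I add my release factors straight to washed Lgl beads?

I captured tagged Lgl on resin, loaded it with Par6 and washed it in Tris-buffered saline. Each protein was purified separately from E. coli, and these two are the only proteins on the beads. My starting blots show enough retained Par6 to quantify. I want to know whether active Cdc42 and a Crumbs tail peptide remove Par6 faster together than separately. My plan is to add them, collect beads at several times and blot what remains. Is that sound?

Best answer: A hasty result would credit Cdc42 and Crumbs with all the Par6 you lose, including whatever falls off in buffer anyway. Include a buffer control and your plan is sound.

You may see similar experiments begin with an ADP incubation. That matters when the kinase aPKC is stalled on Lgl. It probably retains ADP in cells but behaves as mostly empty after isolation, so added ATP drives rapid release and bypasses the step the regulators appear to accelerate. Your beads carry only Lgl and Par6. With no kinase, there is no ADP to restore and no phosphorylation to drive release, so go ahead with direct addition.

1. Divide one batch of beads among buffer alone, Cdc42 alone, peptide alone and both together. Match the magnesium, GTPγS and peptide solvent across tubes.
2. Bring everything to one temperature, take a time-zero sample and add the factors.
3. Sample at, for example, 2.5, 5, 10 and 15 minutes. Adjust those times if a pilot shows that they miss the decline.
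4. Separate the beads immediately, give each sample one identical brief wash and add loading buffer.
5. Blot for both proteins within the linear detection range. Divide Par6 by Lgl, then normalize that ratio to time zero.
6. Fit F(t) = P + (1 − P)exp(−kt), where F is the fraction remaining, P is the unreleased plateau and k is the rate constant. Calculate the initial rate as k(1 − P), or use the early slope for slow curves.
7. Repeat with independent preparations and subtract the buffer rate from each treatment rate.

If the combined effect reproducibly exceeds the sum of the separate effects, the factors are more than additive at those concentrations. That conclusion applies to Par6 leaving Lgl in your two-protein complex.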